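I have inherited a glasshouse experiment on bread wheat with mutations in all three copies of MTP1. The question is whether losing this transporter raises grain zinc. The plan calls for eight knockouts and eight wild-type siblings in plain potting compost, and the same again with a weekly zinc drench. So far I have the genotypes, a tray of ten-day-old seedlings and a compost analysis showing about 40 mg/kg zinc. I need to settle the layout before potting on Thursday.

The natural first move is to call plain compost the safe control and perhaps add replicates. That would probably leave me without knockout grain in either treatment. These plants cannot hold surplus zinc in their stem nodes, so an ordinary supply poisons both anthers and carpels. Even soil with half as much zinc gives plants of normal height that set nothing on selfing.

My baseline has to be far lower. On Thursday I will wash every trace of compost off the roots, because a plug would carry zinc along. Both genotypes will go into equal volumes of sand and perlite. Three times a week until maturity, they will get an otherwise complete feed containing 0.005 µM ZnSO₄, about a hundredth of the usual level. The knockouts should then set seed like their siblings.

The fertility threshold is unknown, so I will replace the drench with a pilot series of rising doses. The rescue rests on few plants in one cultivar, so I will also check before flowering that iodine turns my plants' pollen black.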